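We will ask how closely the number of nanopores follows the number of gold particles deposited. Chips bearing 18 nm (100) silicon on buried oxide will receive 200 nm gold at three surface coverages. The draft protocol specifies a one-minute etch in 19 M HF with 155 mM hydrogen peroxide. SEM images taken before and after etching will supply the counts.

Shape will be scored before anything is counted. The drafted bath, although rich in HF, drives these particles laterally, producing slits narrower than 10 nm and up to micrometers long. Reducing peroxide to about 20 mM at unchanged HF yields round pores. In fields several micrometers wide, we will count circular oxide undercuts as pores and tally the remaining sideways tracks separately. We therefore amend the protocol so that all three coverages are etched, with full HF protection, in freshly mixed water, 49% HF and 30% H2O2 at 160:320:1 by volume.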